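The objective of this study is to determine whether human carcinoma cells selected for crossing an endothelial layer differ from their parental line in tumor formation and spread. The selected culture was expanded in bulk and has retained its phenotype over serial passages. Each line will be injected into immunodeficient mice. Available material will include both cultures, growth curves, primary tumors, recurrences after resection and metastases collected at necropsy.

Growth comparisons will be interpreted only alongside lesion composition. A bulk culture can retain its phenotype while carrying parental-like cells, whose outgrowth would otherwise be credited to the selected population.

Before injection, we will define distinguishing markers by DNA-content cytometry and copy-number profiling of sorted peaks. DNA index will equal the sample's G1 position divided by that of diploid human lymphocytes. Shifts within the coefficient of variation, roughly 2–4%, will be disregarded. If natural markers are absent, characterized clones will be barcoded.

The primary analysis will compare the selected population's percentage in each lesion with its percentage in the corresponding inoculum. Denominators will comprise single human tumor nuclei, with mouse stroma excluded. Metastases will also be compared with their primary tumors, and an independent marker will verify ancestry.

Behavior will be attributed only to recovered populations. Where composition is unavailable, we will report that the responsible cells are unknown. Depletion will indicate a disadvantage in this mixture and host only. Any claim about independent tumor formation will require purification, retesting of the trait and separate injection.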